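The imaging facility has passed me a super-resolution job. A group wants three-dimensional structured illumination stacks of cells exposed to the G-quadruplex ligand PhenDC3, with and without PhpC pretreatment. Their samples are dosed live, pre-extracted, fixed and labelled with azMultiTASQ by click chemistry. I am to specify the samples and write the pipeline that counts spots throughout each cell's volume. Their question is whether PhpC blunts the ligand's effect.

Sharper optics won't change what this preparation does. PhpC on its own may produce extra spots, especially outside the nucleus, where a severalfold increase is plausible. Doubly treated cells could then hold as many spots as ligand-treated cells while responding far less to the ligand. That behaviour is only thinly documented, which makes a PhpC-only sample my first request.

Each biological replicate must supply V (vehicle), L (ligand), P (PhpC) and PL (both). I'll specify 20 µM PhpC for five hours, with a low, effective, subtoxic ligand dose present for the last four. Labelling takes one hour with 20 µM probe before the click step.

My script will remove nucleoli, lock detection settings within a replicate and average nuclear and cytoplasmic counts separately. It will output P/V, both ligand responses, and their quotient R = (PL/P)/(L/V), with log R tested across replicates.

I'll call the effect blunted only if L/V is convincingly above one, R is below one, and L − V exceeds PL − P. I'll also inspect the densest stacks for counting saturation.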